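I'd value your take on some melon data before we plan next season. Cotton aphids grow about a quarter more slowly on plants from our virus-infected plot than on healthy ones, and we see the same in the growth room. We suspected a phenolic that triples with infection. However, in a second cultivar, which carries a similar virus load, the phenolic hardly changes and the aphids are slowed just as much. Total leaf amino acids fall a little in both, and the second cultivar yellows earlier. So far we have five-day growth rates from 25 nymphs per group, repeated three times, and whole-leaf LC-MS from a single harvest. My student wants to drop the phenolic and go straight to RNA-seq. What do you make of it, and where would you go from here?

I'd keep the phenolic for now and hold off on RNA-seq. Equal slowing needn't mean the same cause: aphids could be deterred on one cultivar and poorly nourished or poisoned on the other. The second cultivar may also already have a high level, so compare absolute concentrations first. RNA-seq would return thousands of infection responses with little to help you choose among them.

My best bet is still poorer phloem nutrition or more difficult feeding, and whole-leaf chemistry can miss both. A small fall in total amino acids could hide a large change in the sap.

I'd run 12-hour EPG recordings, since differences can emerge late, on about 20 aphids per group, using healthy and infected plants of both cultivars. Without EPG, honeydew collection gives a rough measure of intake. Also move nymphs from all four groups to healthy plants of one cultivar and see whether growth rates recover to match their transferred controls. Reduced phloem ingestion with recovery would point to access or deterrence, making callose worth staining for. Normal ingestion would point to sap quality, and to toxicity if they don't recover. Other combinations are ambiguous.

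Alongside that, measure amino acid composition, sugars and the phenolic before and after yellowing, with matched growth assays. Slowing before yellowing would argue against simple senescence. Sap bleeding from cut melon petioles poorly represents what aphids drink, so use stylectomy if available, or honeydew as an indirect guide.

Test any candidate difference in artificial diet at realistic concentrations. Freeze tissue at each harvest too, so your student can sequence the informative time point later.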